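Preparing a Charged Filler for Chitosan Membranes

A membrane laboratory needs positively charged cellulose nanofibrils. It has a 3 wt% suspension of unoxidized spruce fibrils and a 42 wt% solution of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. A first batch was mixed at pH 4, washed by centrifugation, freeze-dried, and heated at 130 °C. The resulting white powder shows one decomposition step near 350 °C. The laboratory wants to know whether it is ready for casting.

This powder decomposes like plain cellulose, which indicates that the treatment failed. The customary pH 4 stabilizes silanols and leaves the oven to fix them. When washing comes first, the silane can be lost almost completely, probably because it has yet to condense. A day of reaction at pH 8 gives a product that withstands washing.

For each gram of dry cellulose, work as follows in a fume hood.

1. Disperse 33 g of the suspension in 133 mL of methanol for 30 minutes.
2. In another vessel, mix 83 mL of the silane solution with 333 mL of water. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
3. Combine the two, restore pH 8 if necessary, and stir unheated for 24 hours.
4. Collect the solid by centrifugation, wash it well with water, and freeze-dry it.
5. Cure it for one to three hours at 110–150 °C. The best conditions are unknown, so begin at the low end.

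The dose in mmol/g is 1000 × solution mass × silane mass fraction / (496 × dry cellulose mass), with masses in grams. Here it is about 60. Smaller doses are unproven and should be run beside the full one.

Next, wash a portion with ethanol and compare it with untreated fibrils. Look for a positive zeta potential, infrared bands near 2850 and 1467 cm⁻¹, solid-state carbon-13 signals at 12–33 ppm, and extra mass losses near 230 and 470 °C. None of these separates covalent grafting from deposited polysiloxane.

The price of retention is aggregation. Examine redispersed powder by electron microscopy for fibril clumps and particles of roughly 10 µm. Finally, cast unfilled and untreated-fibril membranes as controls, because the modified filler can stiffen chitosan and reduce ethanol permeability while barely changing conductivity and lowering fuel cell power.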